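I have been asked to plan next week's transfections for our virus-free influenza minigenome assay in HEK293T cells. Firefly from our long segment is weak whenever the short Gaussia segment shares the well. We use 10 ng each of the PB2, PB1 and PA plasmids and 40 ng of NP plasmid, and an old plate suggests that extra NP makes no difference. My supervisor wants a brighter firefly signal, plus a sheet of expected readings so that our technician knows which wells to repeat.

My first thought is to triple the polymerase and leave NP alone. But that old plate only tells me that NP was sufficient for the old amount of polymerase. Raising polymerase alone can lower both signals, especially firefly, even as the normalised ratio improves. Rescue is more likely if NP rises too. Perhaps long templates suffer most when NP runs short, although that is unproven and the pattern comes from one system. I need a pilot.

1. I will compare baseline, triple NP, triple polymerase and both tripled, using empty vector to equalise DNA. My leading candidate is the last, with 30 ng of each subunit and 120 ng of NP plasmid.
2. Each condition gets replicate wells of firefly alone, Gaussia alone and the pair.
3. I will divide every raw reading by its matching baseline reading. That gives me the change in output.
4. For balance, I will calculate R = (F together / G together) / (F alone / G alone) within each condition, where F is firefly and G is Gaussia. Below one, competition favours Gaussia.
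5. If R climbs, I will look at all four readings, since a fall in firefly alone could be responsible. I will write "rescued" only if raw firefly rises in the paired wells.
6. The expected readings will come from replicated pilots at these doses. A fold change in R cannot tell me how much light to expect.

The technician's sheet must say that dim wells with extra polymerase alone may be perfectly good transfections. I will check whether their firefly nears background, which would make R unreliable. Repeats will depend on parallel baseline wells, replicate agreement and a control expressed independently of the viral polymerase. Gaussia cannot do that job, because it competes and responds to the treatment.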